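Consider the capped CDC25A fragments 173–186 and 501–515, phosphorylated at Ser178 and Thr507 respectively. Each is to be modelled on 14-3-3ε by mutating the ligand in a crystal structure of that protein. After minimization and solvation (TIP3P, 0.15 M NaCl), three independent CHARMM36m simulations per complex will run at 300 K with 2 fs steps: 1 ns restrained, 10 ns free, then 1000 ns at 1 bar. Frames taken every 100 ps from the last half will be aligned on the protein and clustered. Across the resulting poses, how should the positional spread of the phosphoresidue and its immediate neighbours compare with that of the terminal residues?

Aligning on the protein means that the spread reports how much each peptide residue moves relative to the binding groove. The phosphate of pSer178 or pThr507 sits in a conserved pocket, held by a lysine, two arginines and a tyrosine. Conserved asparagines hydrogen bond to the adjacent backbone, and the +1 side chain packs against the groove's hydrophobic face. The ends of these peptides lie five to eight residues from that anchor, where contacts are fewer and exchange readily with water.

Could a tight core merely reflect the shared starting template? The runs are unlikely to sample every binding mode, but the phosphate pocket is the expected site for these motifs, and the 500 ns preceding analysis gives ample time for local relaxation and for exposed ends to rearrange.

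In both complexes, the phosphoresidue and its immediate neighbours should therefore superimpose closely, within roughly 1–2 Å, while the terminal residues fan out over several ångströms or more and account for most of the differences between clusters.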